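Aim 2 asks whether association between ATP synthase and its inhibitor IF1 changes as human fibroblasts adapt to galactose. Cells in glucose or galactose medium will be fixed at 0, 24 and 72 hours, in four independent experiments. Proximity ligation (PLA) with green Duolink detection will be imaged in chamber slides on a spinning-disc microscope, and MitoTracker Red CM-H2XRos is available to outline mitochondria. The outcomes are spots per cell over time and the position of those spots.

All spot counts will come from chambers that never receive MitoTracker, with matched stained chambers supplying location and mitochondrial content. Preloading the dye can lower the number of spots detected. Uniform staining might not cancel this bias, since adaptation could alter the membrane potential that drives uptake. The loss is poorly characterized, so no numerical correction will be attempted.

**Samples.** Both chamber types will be seeded for each medium, time and experiment, and will undergo PLA together. Localization chambers will receive 500 nM dye for 30 minutes before fixation. Primary-omission controls will remain undyed.

**Primary outcome.** Spots will be counted in maximum projections of whole-cell stacks, using a common control-derived threshold, and divided by DAPI-stained nuclei. Media will be compared at each time, with experiments as replicates.

**Location.** Overlap will be assessed in individual optical sections. These cells will not enter the primary outcome.

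**Content.** Mitochondrial volume per cell will come from stained chambers. Area by immunofluorescence in additional chambers will replace it if potential differs. If content changes, mean undyed count divided by mean content will also be reported.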